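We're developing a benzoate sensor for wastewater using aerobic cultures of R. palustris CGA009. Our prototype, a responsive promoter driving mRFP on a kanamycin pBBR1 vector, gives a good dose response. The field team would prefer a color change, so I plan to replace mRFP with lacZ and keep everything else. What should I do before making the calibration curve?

Build the lacZ sensor with gentamicin resistance and select at 300 µg/mL. In CGA009, that reporter swap can take a kanamycin plasmid from well maintained to apparently missing from most cells, while cultures still grow and develop color. Your prototype therefore cannot vouch for it.

The evidence is limited, so check in your sample medium. Time how quickly each drug arrests wild type, then allow ten days on drug-free plates for survivors. Measure marker copies divided by chromosomal dxs copies by qPCR on the finished sensor strain, and postpone calibration if the ratio is below one.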